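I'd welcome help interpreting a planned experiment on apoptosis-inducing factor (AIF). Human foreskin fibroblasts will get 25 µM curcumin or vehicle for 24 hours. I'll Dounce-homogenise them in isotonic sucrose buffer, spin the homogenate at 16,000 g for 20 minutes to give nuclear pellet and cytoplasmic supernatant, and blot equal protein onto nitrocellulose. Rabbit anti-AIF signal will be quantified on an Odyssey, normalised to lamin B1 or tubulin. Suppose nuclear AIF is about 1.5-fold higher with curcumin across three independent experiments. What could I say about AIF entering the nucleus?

Your 16,000 g spin will pellet mitochondria along with nuclei, and mitochondria hold nearly all of a healthy cell's AIF. Protein moving from mitochondria to nuclei therefore stays in the same pellet. A 1.5-fold rise could reflect more AIF or more mitochondria per nucleus, and lamin B1 normalisation corrects for neither. You could report more AIF in the crude pellet, but nothing about nuclear entry.

Instead, collect nuclei at roughly 800 g for 10 minutes, clean them through a sucrose cushion, and pellet mitochondria separately from the first supernatant. Blot each fraction for COX IV or TOM20 to measure carryover, and confirm any shift by confocal immunofluorescence.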